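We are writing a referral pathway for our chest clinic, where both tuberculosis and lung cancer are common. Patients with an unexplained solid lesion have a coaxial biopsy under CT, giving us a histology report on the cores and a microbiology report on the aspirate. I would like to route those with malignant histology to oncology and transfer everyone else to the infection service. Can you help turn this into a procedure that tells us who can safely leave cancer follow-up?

Your histology reports come from a few slivers of a lesion that may mix tumor, scar, and inflammation. Roughly one cancer in ten can escape them. The aspirate sometimes holds the missing cells, but at present nobody looks for them. A cell block is less sensitive than cores, yet it catches different cancers and could roughly halve the number you misroute.

1. Agree on minimum volumes with both laboratories, as the best split is unknown.
2. Place two or three cores in 10% formalin and order organism stains.
3. Take out the gun, fit a 10 mL syringe to the introducer, and aspirate before withdrawal. Try even after failed coring if the patient is stable. Confirm position against the first images, since bleeding can enlarge the apparent target, and blood and necrosis hide tumor cells.
4. Keep microbiology's share sterile and unfixed. Inoculate a mycobacterial/fungal bottle if the laboratory permits, reserve fluid for tuberculosis PCR, and add an anaerobic bottle for suspected bacterial infection. Order both PCR and culture, because each misses cases.
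5. **Put the remainder in formalin for a paraffin cell block, even when the cores look good.** It can also supply immunohistochemistry.
6. Refer to oncology if either specimen is malignant.

Keep investigating any suspicious lesion, whatever the reports say. Cancer and infection occasionally coexist, so a positive culture cannot release someone from follow-up. Also expect about a third of infections to go unidentified.

Support for this approach is retrospective and may not extend to ground-glass lesions or services without on-site cytology. Extra cores or culturing a fresh core remain reasonable. Pneumothorax is common after biopsy, and any added risk from aspiration is unmeasured.

Audit the pathway by recording specimens separately and confirming diagnoses through surgery, repeat biopsy, microbiology, or about two years of observation. Divide cancers found only by cell block by all confirmed cancers, treating inadequate specimens from cancers as misses.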